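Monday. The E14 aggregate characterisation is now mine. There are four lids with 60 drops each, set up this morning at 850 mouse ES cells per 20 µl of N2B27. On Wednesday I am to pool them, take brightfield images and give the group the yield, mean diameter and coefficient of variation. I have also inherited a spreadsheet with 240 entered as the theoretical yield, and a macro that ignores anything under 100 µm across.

Where does 240 come from? It assumes that all the cells in a drop join up. They would with serum and LIF, or in a round-bottomed well of N2B27, but N2B27 drops tend to contain multiple aggregates, large and small. That has been described only qualitatively, so I need a figure for our E14s.

Wednesday's first job is therefore to photograph ten drops, spread over the lids, while they are still hanging. Calling their mean count k, I will change the spreadsheet to 240 × k × recovered fraction. If k were four, there would be 960 before losses, averaging at most about 210 founding cells. Equal spheres would then have 63% of the diameter I would otherwise expect.

That makes the macro dangerous. Its cutoff could delete real aggregates, raising the mean and flattering the coefficient of variation. I will reset it from the drop images, choose the objective and number of fields likewise, and show a full histogram beside the per-drop counts. A final tally near 240, with k well above one, would send me looking for fused, lost or excluded aggregates.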